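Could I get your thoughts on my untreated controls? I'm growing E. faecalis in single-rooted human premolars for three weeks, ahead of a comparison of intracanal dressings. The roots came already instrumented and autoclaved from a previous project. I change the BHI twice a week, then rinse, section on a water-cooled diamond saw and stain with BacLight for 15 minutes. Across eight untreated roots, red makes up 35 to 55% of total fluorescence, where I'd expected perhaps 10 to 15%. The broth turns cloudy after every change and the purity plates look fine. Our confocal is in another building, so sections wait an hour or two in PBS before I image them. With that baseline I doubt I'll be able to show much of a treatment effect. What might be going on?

My best bet is that much of the red comes from the dentin itself. Instrumented roots have usually been irrigated with NaOCl, which degrades collagen, especially alongside EDTA. That dentin can stain red without any bacteria, probably because it retains dye. Dentin also autofluoresces, so total fluorescence is a poor measure of bacterial death.

Ask what the previous project did with these roots, starting with the irrigants. If they were infected, autoclaving would have left dead cells in the tubules that may still take up propidium iodide. Residual chlorhexidine or calcium hydroxide could also be killing cells at the wall while the broth grows happily.

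The quickest check is to section, stain and image two uninoculated roots from that batch at your current settings, including an unstained section. Red without stain means autofluorescence, and red cocci mean leftover bacteria. A diffuse haze after staining means dye binding, and suggests NaOCl damage if it rings the tubules and fades away from the canal. For mild background, rinse off excess dye, set thresholds against these blanks at matching depths and measure only bacteria-sized objects. Scan sequentially too, so SYTO 9 contributes less to the red channel.

Rinsing won't undo NaOCl damage, so for strong background, leftover cells or previous medication, start with fresh teeth. Instrument with saline, remove the smear layer with brief, sonically activated 17% EDTA and rinse with ultrapure water.

If the blanks are clean, suspect the saw and the wait. Split an infected root with a chisel along shallow external grooves, image one half immediately and the other after two hours in PBS, and compare with a promptly imaged sawn section. Saw damage should be worst at the cut surface, and splitting avoids most of it. E. faecalis tolerates PBS well, but SYTO 9 signal can fade, so stain in the dark at the confocal just before imaging.

Finally, some death is real in a three-week biofilm fed twice weekly, and 10 to 15% may be optimistic. Cloudy broth says little about cells in the tubules. Change the BHI every 48 hours, flushing the canal gently, with the last feed the day before harvest.

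A consistent baseline of 20 to 30% is workable. Include a heat-killed control to establish your range, and if the baseline stays high, make CFU counts from dentin shavings your primary outcome.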